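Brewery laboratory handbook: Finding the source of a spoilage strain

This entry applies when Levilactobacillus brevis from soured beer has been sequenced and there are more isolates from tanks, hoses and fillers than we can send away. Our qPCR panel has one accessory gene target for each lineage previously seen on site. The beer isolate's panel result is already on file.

1. Calibrate with known positives and negatives at equal DNA input, setting Ct cutoffs just above the true positives, because late cross-reactions could eliminate a match.
2. Run the beer isolate's assay, but keep the negatives too. Its closest relatives may have lost that gene.
3. Test negatives for other lineages, commonest first. Discard only clear positives, since these have evidence of another identity.
4. Confirm the species of unassigned isolates and sequence them alongside selected target positives, because relatives lacking the marker collect here.
5. Identify matches by whole-genome distance, which one deletion barely alters.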